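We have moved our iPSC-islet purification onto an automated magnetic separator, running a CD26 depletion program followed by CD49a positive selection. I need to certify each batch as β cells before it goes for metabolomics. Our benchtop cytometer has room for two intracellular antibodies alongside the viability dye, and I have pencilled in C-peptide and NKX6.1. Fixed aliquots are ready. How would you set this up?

Replace NKX6.1 with somatostatin. δ cells can accompany β cells through this selection, potentially making up a sixth or so of the product, and your proposed pair would leave them unnamed.

Gate on viable singlets so that β–δ doublets do not look polyhormonal, and set quadrants with staining controls. Divide C-peptide-only events by all viable singlets for β purity, and somatostatin-only events by the same total for δ carryover. Experience varies between labs, so measure every batch. Where carryover is substantial, certify the material as "β-enriched with δ cells."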